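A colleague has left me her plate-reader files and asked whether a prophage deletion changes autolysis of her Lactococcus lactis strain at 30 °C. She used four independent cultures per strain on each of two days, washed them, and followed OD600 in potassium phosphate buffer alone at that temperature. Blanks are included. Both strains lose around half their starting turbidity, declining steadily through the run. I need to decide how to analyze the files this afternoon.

Could these conditions be hiding something? That happens when Triton overrides a membrane-dependent difference, or when cells scarcely lyse at 30 °C. Then I would cross detergent with temperature and look closely at plain buffer at 37 °C. But she used no detergent, and lysis is already substantial at the temperature she is asking about.

The ordinary analysis will do. I'll subtract blanks, compute 100 × (1 − ODt/OD0) for each culture, and weigh the strain gap against culture variation on both days. My conclusion will apply to buffer at 30 °C.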